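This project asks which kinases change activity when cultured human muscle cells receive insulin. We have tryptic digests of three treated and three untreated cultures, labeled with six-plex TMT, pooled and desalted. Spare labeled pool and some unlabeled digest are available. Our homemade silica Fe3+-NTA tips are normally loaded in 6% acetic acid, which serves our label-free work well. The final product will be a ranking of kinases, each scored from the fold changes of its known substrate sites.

**Rationale.** A kinase can be scored only if enough of its substrates are measured. TMT-labeled phosphopeptides can pass through Fe3+-NTA in 6% acetic acid, even though unlabeled ones bind, so our routine could drop kinases from the ranking. We will therefore load in 0.5% acetic acid and establish recovery with labeled material first.

**Enrichment**

1. We will bring 250 µL of glacial acetic acid to 50 mL with water, omit acetonitrile, and confirm a pH near 3.0.
2. We will equilibrate a charged tip in this buffer and load about 150 µg of pool dissolved in it, saving the flow-through and all washes.
3. We will wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid.
4. We will elute with 200 mM ammonium dihydrogen phosphate and desalt.

**Pilot before the main run**

1. Equal portions of spare pool will be loaded in 6% and 0.5% acid and compared for phosphopeptide counts, specificity and precursor areas of shared peptides.
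2. Each portion's flow-through and washes will be dried, desalted and enriched again in 0.5% acid.
3. Recovery will be estimated as E/(E+F), using each peptide's areas in the first (E) and second (F) eluates. This overlooks material that never binds, so absolute values will come from TMT-labeled standards added before versus after enrichment.
4. Final input will equal our usual input multiplied by unlabeled recovery divided by labeled recovery.

Neither specificity nor reporter agreement will count as evidence of recovery. A sparse eluate can be pure, and all six channels lose material together.

**Scoring and limits.** Each kinase score will be reported with its substrate count, and poorly covered kinases will be marked undetermined. Because 0.5% is not a proven optimum and no universal recovery figure exists, the pilot will set our expectations.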